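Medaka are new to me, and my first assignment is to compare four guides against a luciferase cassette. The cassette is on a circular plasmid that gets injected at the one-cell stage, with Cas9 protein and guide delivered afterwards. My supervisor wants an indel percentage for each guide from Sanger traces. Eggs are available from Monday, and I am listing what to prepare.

Each trace will average over every plasmid copy in my extract. Copies stranded in the cytoplasm probably stay unedited, so whole-embryo DNA would dilute the indels, however well I washed the embryos.

I will therefore homogenize on ice, pellet the nuclei, and spin them twice through 1 M sucrose (5,000 × g, 8 minutes, 4°C) before extracting DNA. I will start at double our genomic Cas9–guide dose.

This approach rests on limited zebrafish work and is untested in medaka. To check it, I will clone a proven medaka target and compare plasmid and chromosomal editing in the same nuclei.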